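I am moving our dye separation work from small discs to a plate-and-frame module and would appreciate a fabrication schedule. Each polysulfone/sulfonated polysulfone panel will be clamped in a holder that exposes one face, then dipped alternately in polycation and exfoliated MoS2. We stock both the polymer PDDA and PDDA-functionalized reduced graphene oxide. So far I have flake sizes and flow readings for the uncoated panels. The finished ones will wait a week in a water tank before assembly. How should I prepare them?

The natural first choice is to keep the panels wet from bath to tank, protecting the pores and stopping the MoS2 from restacking. Unfortunately, charge attraction alone may not anchor the fresh coating, and pieces can float away as a brown film. A short partial drying guards against this, probably by drawing coating and support closer together.

1. Choose the functionalized graphene oxide, with flakes close to the MoS2 in size. Free PDDA seems to leave aggregates that restack on drying and loose regions that swell in salt.
2. Make both baths 0.5 g/L at pH 7. Dip for about 15 minutes per layer and rinse every time. Build nine bilayers, as delamination sets in past roughly twelve.
3. Following the last rinse, heat the panels at 60 °C for 10 minutes. Do not wait for complete dryness, which would ruin the support's permeability.
4. Now transfer them to the tank.

Allow for losing about a fifth of the permeability, mostly through the support itself. With free PDDA, allow for about twice that.

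The adhesion benefit rests on visual observation with one support type and one drying condition, so try coupons in your holder before committing whole panels. Immerse heated and unheated ones and inspect them for loose film or bare patches. Calculate permeability as volume/(area × time × pressure) for coated and uncoated coupons, each with and without heating. If the coated ones lose more than the uncoated ones, suspect restacking. Adopt the gentlest drying that keeps the film attached.

Finally, measure steady-state rejection of polyethylene glycol before and after the week in the tank, because a panel with missing coating can still give excellent flow. If the color fades or rejection drops, look for detachment before blaming oxidation.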